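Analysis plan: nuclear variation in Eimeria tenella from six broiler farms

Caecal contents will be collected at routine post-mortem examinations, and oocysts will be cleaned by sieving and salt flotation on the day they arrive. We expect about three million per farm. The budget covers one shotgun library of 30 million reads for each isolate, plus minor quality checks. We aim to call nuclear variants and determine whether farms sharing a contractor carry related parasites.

Extraction will take place about five weeks after harvest. Freshly cleaned oocysts can give almost no parasite reads, and storage can raise nuclear depth by tens of times, probably because host and bacterial DNA decays. Most of that gain comes well after sporulation. Organellar DNA remains a small share, so waiting costs little there.

Oocysts will be agitated in 2% potassium dichromate at about 21°C throughout, without freezing, and checked for sporulation on day three. After storage they will be washed, bleached and broken with 0.5 mm glass beads, starting with three 30-second bursts.

Because evidence for this interval is thin and the optimum is unknown, we will measure parasite nuclear copies per nanogram by qPCR in weekly aliquots and proceed when the value levels off. Yields far above 0.5 µg per million sporulated oocysts will be flagged for foreign DNA.

Depth will be projected as reads × trimmed length × nuclear mapping fraction ÷ 53 Mb, using the fraction from a shallow pilot. Before calling variants, we will recheck that fraction and classify unmapped reads.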